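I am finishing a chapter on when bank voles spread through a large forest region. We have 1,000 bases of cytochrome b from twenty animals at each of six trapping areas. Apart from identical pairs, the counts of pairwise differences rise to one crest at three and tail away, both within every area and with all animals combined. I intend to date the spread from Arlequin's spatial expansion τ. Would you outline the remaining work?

Go ahead as you intend. I would hesitate if there were two crests above zero differences, because the model could then pass while dating only the stronger, and areas with a common history could appear to differ greatly in age. Your voles show the same lone crest separately and combined, so τ has no competing peak to choose. The identical pairs are expected from close local ancestry and are part of the model. Simulating repeated expansions is unnecessary here.

Fit the six areas individually, requesting 1,000 bootstrap replicates. Confirm that the fit is not rejected and that the expected curve sits on the observed counts, then take τ with its confidence limits.

Calculate the age in years as τ × g/(2μ × 1,000), where g is the generation time in years and μ is the mutation rate per site per generation. If your rate is quoted per year, multiply it by g first.

In the chapter, tabulate the ages and limits for all six areas under a range of credible rates, and describe them as single-locus estimates.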